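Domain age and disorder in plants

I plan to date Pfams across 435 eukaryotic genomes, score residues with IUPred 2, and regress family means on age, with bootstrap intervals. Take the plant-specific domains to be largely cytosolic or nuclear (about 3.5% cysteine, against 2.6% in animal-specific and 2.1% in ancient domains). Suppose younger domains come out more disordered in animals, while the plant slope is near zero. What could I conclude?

The comparison assumes that IUPred errs similarly across lineages and ages. Cysteine could break that assumption, because the predictor treats it as strongly order-promoting, partly reflecting disulfides that cytosolic and nuclear proteins rarely form. Young plant domains might therefore score as too ordered.

The relevant quantity is the excess, which is 1.4 percentage points over ancient domains and 0.9 over animal-specific ones. That amounts to about one extra cysteine per hundred residues. As a rough estimate, it would lower mean scores by 0.01 to 0.03 on the zero-to-one scale. Only part of that would be error, since reduced cysteines are often buried or bind zinc and really do favour order. An offset shared by all plant-specific domains would also leave the slope among them unchanged. Hiding a trend of around 0.1 would take a much larger, age-dependent bias. Rescoring without cysteines is a cheap check, but is unlikely to change the picture.

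A second concern is that disordered domains diverge quickly, escape homology detection and appear young. This could contribute to the animal slope, but it operates in plants too and would need to differ substantially between the lineages to explain the contrast alone.

The supported conclusion is that predicted disorder declines with inferred domain age in animals, with no comparable trend in plants, so the relationship is lineage-specific. This requires the bootstrap interval for the difference in slopes to exclude zero, while the plant interval shows how large a trend could remain. The result would not distinguish differences at domain birth from later change or selective loss.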